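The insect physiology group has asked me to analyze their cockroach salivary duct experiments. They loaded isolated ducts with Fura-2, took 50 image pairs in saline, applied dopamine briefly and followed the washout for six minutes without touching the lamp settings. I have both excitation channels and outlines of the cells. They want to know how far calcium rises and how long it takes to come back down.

Each ratio comes from two exposures, one at 340 nm and one at 380 nm, repeated while the fluorescence gradually weakens. If the channels have different decay constants, the resting ratio follows exp[−(k340 − k380)t]. Taking away a fixed baseline can't remove that curve, and I would end up reading part of it as recovery.

I don't know its size or direction in these ducts, so I must estimate it for each preparation. After alignment and background subtraction, I'll pool the ratio over the tissue and fit D(t) = a·exp(−bt) to the saline period, permitting negative b. Nothing after dopamine belongs in that fit. Even late washout may contain raised calcium, which I would wrongly flatten.

With D extrapolated to the final image, I'll multiply each cell's ratio by D(0)/D(t). Then I'll subtract its corrected saline mean and fit A·exp[−(t − tp)/τ] from the peak, where A is its height and tp its time.

Spontaneous oscillations in saline would undermine all this, so I'll look for those first. Any unresponsive cells should finish as flat as they began.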